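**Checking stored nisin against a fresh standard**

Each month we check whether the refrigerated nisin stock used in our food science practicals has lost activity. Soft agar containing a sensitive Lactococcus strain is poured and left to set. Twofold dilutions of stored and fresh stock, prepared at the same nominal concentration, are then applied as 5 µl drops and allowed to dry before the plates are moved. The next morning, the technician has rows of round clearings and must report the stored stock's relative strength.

A peptide lying on an agar surface can apparently be carried off when molten agar is poured over it, especially if it diffuses poorly. That can leave streaks and distant patches whose location does not reveal their source. Here the lawn was solid before any nisin was applied, so pouring cannot have moved it. Read the plates in the ordinary way.

1. Confirm that the lawn is even and that a drop of diluent alone leaves it intact. Nisin is usually dissolved in dilute acid, which can itself suppress growth.
2. Assign each clearing to the drop placed there. Separate plates for each sample and changes of pouring direction would add nothing.
3. Find the greatest dilution of each stock that still gives distinct clearing. Use one criterion throughout so that the endpoints are comparable.
4. Calculate arbitrary units per milliliter as the endpoint dilution factor multiplied by 200, because each drop is 1/200 of a milliliter.
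5. Divide the stored value by the fresh value and report the ratio. Repeat any twofold difference before acting on it, since that is only one dilution step.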